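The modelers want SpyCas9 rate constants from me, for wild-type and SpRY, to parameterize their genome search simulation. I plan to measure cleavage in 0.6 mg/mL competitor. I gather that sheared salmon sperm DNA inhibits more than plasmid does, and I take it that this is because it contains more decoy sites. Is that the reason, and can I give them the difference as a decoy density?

The effect is real. At this loading, wild-type can level off around 20% cleaved in salmon DNA despite a fast rate similar to that in plasmid. SpRY, like SpG, drops from slow cleavage to none detectable.

My explanation, though, is only a hypothesis. More varied sequence and more ends might add sites, but single strands or a contaminant might instead trap or disable the enzyme. These curves won't separate those accounts, so a fitted decoy density risks building a quirk of my reagent into the simulation. Rates alone would mislead too, by implying that all the target gets cut.

I'll compare no competitor, plasmid and our salmon stock with my own guide and buffer, sampling at 1, 10 and 120 minutes. Given a mismatch or a flat line, I'll step each DNA down through 0.2, 0.05 and 0.01 mg/mL, hoping to bring SpRY into range. Fuller curves will get one or two exponentials with floating amplitudes. The modelers will receive rates and absolute amplitudes for each DNA and dose, with no conversion to decoy density.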